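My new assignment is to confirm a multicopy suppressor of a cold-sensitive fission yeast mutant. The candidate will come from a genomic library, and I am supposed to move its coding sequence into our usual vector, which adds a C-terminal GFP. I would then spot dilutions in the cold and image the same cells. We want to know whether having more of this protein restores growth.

Rescue by the fusion would not settle that. In budding yeast, a tag or vector-encoded tail on the C-terminus of Sgv1 makes it suppress H3K36R caffeine sensitivity when the normal gene cannot. That is reason to check my gene too, since my library clone and fusion could both have altered ends.

I will sequence both library junctions and translate any frame entering the vector to its first stop. Then I will spot the full-length, untagged gene, with native promoter and 3′ UTR in the library vector, beside empty vector, library clone and fusion. I will credit dosage only if it rescues comparably.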